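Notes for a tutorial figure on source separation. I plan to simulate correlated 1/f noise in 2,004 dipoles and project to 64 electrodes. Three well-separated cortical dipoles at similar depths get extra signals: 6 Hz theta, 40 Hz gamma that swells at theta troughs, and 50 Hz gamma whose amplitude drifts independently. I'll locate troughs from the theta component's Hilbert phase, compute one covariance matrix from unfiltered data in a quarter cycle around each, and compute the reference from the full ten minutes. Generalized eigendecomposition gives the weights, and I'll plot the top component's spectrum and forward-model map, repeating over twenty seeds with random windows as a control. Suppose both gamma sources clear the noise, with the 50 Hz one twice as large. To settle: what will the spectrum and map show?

The larger 50 Hz source might seem likely to dominate unfiltered data, since twice the amplitude means four times the power. Generalized eigendecomposition, however, ranks variance ratios. Roughly 3,600 troughs sample the independent drift evenly, so that source has a ratio near one, while the 40 Hz source exceeds one. Admitting 50 Hz activity only lowers the ratio being maximised, and 64 electrodes give ample freedom to suppress a well-separated dipole.

Theta is the other possible competitor, because the windows are locked to it. Within a quarter cycle around the trough it is mostly a constant offset, which ordinary mean-centring of each window removes. Its remaining variance is far below the whole-recording value. Each window lasts about 42 ms and holds about 1.7 cycles of 40 Hz, so gamma variance survives centring.

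The top component's spectrum should therefore peak at 40 Hz, with modulation sidebands at 34 and 46 Hz where they clear the residual 1/f background, and little at 50 or 6 Hz. Its forward-model map should match the scalp projection of the 40 Hz dipole, up to sign and scale. Random windows should give eigenvalues near one and no consistent preference for the coupled source.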